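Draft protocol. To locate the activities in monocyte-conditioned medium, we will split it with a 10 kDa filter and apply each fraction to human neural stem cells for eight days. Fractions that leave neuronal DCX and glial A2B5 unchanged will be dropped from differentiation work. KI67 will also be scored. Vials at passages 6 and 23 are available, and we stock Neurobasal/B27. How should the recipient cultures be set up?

Comments. Material will be discarded on a negative bioassay. Such negatives can come from the cells' condition as easily as from the sample, even when the cells visibly react in other ways.

With your stock medium, an active fraction could lower KI67 yet leave both markers flat. With the older vial, a glial activity could be missed altogether. Either might cost you the fraction you want. Both effects are unexplained and rest on one line, so establish responsiveness first:

1. Thaw the passage 6 vial, and use it before passage 10.
2. Plate in KnockOut DMEM/F-12 plus 2% B27, with Neurobasal/B27 alongside.
3. Apply unfractionated medium at 5%, 12.5% and 25%, against identically incubated cell-free medium.
4. Test fractions, and reject any, only under conditions in which the unfractionated medium raises both markers.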